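What does an empty sample prove? A week-old culture of mouse granulocyte-monocyte progenitors contains few dendritic cells, although a related progenitor is at its peak by then. The seemingly unproductive cells deliver in the third week, probably having had more developmental stages to cross.

An empty zone around a sulfonamide spot is similarly deceptive. Two days reveals resistant laboratory E. coli colonies with most antibiotics, but under this drug class they grow slowly, and plates need about a week.

Both blanks reflect a waiting time chosen for speedier cases.

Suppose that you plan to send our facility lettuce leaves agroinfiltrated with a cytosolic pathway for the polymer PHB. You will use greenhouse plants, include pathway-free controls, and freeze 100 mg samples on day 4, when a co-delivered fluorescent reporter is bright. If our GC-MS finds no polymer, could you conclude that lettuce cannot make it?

That verdict would rest on one reading, timed by a different output, and slow production is invisible to a reading taken too soon. Your reporter matches the early progenitor or the two-day colony, while PHB may match the latecomers. You could abandon a usable crop.

In Nicotiana benthamiana, cytosolic PHB can be undetectable during peak expression at days 3–5, probably because it accrues gradually. Re-infiltration on day 5 and harvest on day 13 give quantifiable amounts. We can only suspect the same of lettuce, so report a blank as "not detected at day 4". Because expression wanes in infiltrated leaves, include the second infiltration when you test this. Send us day 13 samples from twice-infiltrated lettuce and controls, with N. benthamiana treated alike as a reference. If the early blank reflects the schedule, the later lettuce should show polymer.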